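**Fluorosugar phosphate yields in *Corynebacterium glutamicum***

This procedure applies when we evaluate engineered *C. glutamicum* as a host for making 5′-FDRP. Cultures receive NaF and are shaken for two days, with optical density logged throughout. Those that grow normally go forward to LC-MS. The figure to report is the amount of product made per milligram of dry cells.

1. **Keep the medium as well as the cells at 0, 2, 24, and 48 hours.** Fluoride-fed *Pseudomonas putida* holds very little of its 5′-FDRP inside, despite the phosphate's charge. The split in our host must be measured, because pellets alone could make a working strain look inactive.
2. **Calibrate in spent nonproducer medium, down to submicromolar levels.** A dilute supernatant can hold most of the product because its volume is large.
3. **Save the wash, and spike spare pellets before extraction.** Handling losses otherwise exaggerate the share outside.
4. **Multiply each concentration by its volume and divide by recovery.** Scaled to the same culture volume, this gives comparable amounts in medium (M), wash (W), and pellet (P).
5. **Report (M + W + P)/dry weight and M/(M + W + P).** These separate production from location.
6. **Stain with propidium iodide at 24 hours.** Normal growth can conceal membrane damage. Compare fluorescence per unit of cell density with NaF, equimolar NaCl, and no added salt. Damage makes leakage plausible but leaves export possible.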